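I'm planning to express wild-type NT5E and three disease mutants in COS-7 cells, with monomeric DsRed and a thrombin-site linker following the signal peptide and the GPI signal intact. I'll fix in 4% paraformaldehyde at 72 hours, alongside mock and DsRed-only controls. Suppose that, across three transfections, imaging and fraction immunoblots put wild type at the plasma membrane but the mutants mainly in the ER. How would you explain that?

My first question is what these readouts detect. Fluorescence locates matured DsRed, while the blots locate an epitope and give its size. Neither measures enzyme activity. Could I be following cleaved DsRed? That would require most of the mutant fusion to be cut, which is unlikely without added thrombin, and full-length bands in the ER fraction would exclude it. Mock cells cover background, and agreement with fractionation argues against a fixation artefact.

Could the bulky tag cause retention? NT5E must fold, dimerise and receive its GPI anchor, so interference is conceivable. However, wild type carries the same tag and linker and reaches the surface. The tag would have to trap all three mutants selectively when they would otherwise traffic normally. It might worsen an existing folding defect, but is unlikely to create this whole pattern.

I also wonder about overloading the ER after 72 hours in COS-7 cells. That would require consistently much higher mutant expression across three transfections, which the blots would reveal. If the mutations had no effect on trafficking, I would expect all four fusions to look alike, with surface signal and some ER signal from protein in transit.

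I would therefore explain the result as mutation-dependent ER retention, most likely because misfolding or failed assembly engages ER quality control. Less CD73 would reach the surface to convert extracellular AMP into adenosine, giving a plausible loss-of-function mechanism. Whether the retained proteins are also catalytically inactive is a separate question for an activity assay.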